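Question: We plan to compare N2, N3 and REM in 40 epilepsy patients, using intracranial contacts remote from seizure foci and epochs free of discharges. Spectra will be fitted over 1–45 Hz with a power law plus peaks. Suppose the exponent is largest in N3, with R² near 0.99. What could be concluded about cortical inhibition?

Model answer: Epileptic spikes are the obvious concern, but the selected epochs exclude them. More serious is that the model's form goes untested, because errors in a fixed component are transferred to the free ones. Similarly, fixing the noise too low in a free energy fit forces the curve to become spuriously wiggly.

A power law sets the spectral knee to zero. A real knee that drops in N3 therefore inflates the exponent, mimicking stronger inhibition, while spurious peaks absorb the bend and keep R² high.

No change in inhibition follows. With a knee fitted, expect nearly equal exponents in N2, N3 and REM, and treat knee frequency as the primary outcome. Refit with log10 P = b − log10(k + f^χ), and compare models by the Bayesian information criterion. If k^(1/χ) falls while χ stays within a prespecified equivalence margin, report a knee shift.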